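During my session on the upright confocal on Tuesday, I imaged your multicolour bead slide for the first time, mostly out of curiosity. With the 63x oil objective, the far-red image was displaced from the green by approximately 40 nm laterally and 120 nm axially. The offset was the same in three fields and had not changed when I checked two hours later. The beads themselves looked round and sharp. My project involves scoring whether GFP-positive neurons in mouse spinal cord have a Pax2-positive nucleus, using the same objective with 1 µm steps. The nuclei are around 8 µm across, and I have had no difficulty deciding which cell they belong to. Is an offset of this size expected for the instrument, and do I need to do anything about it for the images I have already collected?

Yes, that is normal residual chromatic shift for a 63x oil objective, and your existing images need no correction. The 120 nm axial offset is about an eighth of one z-step and 1.5% of a nuclear diameter, and the lateral offset is smaller still, so neither could change which cell a Pax2 nucleus belongs to.

Carry on imaging and scoring as you are. Keep the bead images in case you later measure something as small as synaptic puncta, where channel registration can matter.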